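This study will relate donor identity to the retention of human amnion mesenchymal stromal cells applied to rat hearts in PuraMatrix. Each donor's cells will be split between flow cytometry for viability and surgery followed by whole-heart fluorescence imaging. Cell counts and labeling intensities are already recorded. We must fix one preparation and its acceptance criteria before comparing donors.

Eligible batches will combine equal volumes of unneutralized peptide in 10% sucrose and cells in Hanks' balanced salt solution, freshly mixed to 0.8–1.0% peptide. A pH of 4–5 will be accepted, because these cells tolerate it for an hour. Batches pretreated with NaOH will be rejected, since neutralization produces aggregates and raises cell death. Sonication will not requalify them: viability recovers, but the coat is largely lost within an hour despite adhering on the bench. We will compare viability with saline at 10 and 60 minutes and image retention one hour after chest closure.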